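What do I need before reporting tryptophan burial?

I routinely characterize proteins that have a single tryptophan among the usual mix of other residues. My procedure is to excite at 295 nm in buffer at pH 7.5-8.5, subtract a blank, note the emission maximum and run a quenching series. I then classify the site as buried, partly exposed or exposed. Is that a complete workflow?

**Accepted answer:** Add one control before classifying anything: the same protein with its tryptophan replaced, measured at equal concentration and pH on unchanged settings.

Your wavelength excludes tyrosine only while it stays protonated. Free tyrosine is about 0.3% ionized at pH 8, but a protein tyrosine with a pKa of 8 is half ionized. That form absorbs at 295 nm and fluoresces at 340-345 nm. It drags a buried tryptophan's peak toward your middle category and can raise or lower the quenching slope. A blank cannot remove it.

When the control gives negligible signal, carry on as before. When it emits, fit a pKa from its 295 nm absorbance against pH, using free tyrosine for comparison and ruling out impurities, unfolding and cofactor changes. Then isolate your site by incorporating 7-azatryptophan, exciting at 310-320 nm and reading near 380 nm. Check that function is preserved and that ordinary protein is silent at those wavelengths.

The size of the quenching error is poorly established, so run the quenching series on your control too.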